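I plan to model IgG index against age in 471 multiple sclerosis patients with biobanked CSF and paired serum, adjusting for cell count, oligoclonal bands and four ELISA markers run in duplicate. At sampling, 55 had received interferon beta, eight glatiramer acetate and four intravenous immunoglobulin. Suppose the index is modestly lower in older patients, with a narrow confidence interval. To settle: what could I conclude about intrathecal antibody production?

I start with what entered these samples besides the patients' own antibody. Infused immunoglobulin raises serum IgG before CSF catches up, which can temporarily lower the index, and it can also dilute the apparent local contribution. But only four of 471 patients received it. Even if each index shifted by 0.3 and all four fell in the older half, that half's mean would move by roughly 0.005. That is too little to explain a clear trend. Interferon beta and glatiramer acetate add no IgG, and any biological effect can be checked by refitting in the 404 remaining patients.

Next I consider tubes, freezing and storage. Plastic can adsorb protein, and evaporation can concentrate it, but IgG and albumin are abundant and fairly stable when frozen. Evaporation affects both equally and cancels in the index. Selective loss would also have to track patient age, and nothing here suggests that it would. The ELISA reagents act on separate aliquots and cannot alter the index.

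The denominator deserves more thought, because the albumin quotient rises by roughly 40% between young adulthood and age sixty. More blood-derived protein could dilute a fixed local contribution and lower the index modestly. However, much of that rise is attributed to slower CSF turnover, which also concentrates locally made IgG and so offsets the effect. I would check this by calculating locally synthesised IgG with Reiber's formula from the same measurements.

I would conclude that older patients have modestly less intrathecal IgG production relative to blood-derived IgG, at comparable values of the adjusted markers, and I expect this to survive excluding the infused patients. I would also report the unadjusted slope, since oligoclonal bands and inflammation partly reflect the same process. The result describes a difference between patients and does not establish an absolute synthesis rate or a decline within individuals.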